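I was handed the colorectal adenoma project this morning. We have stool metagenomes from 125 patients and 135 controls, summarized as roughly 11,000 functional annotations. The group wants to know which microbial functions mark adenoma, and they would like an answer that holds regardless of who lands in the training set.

That last request means intersecting selections across, say, ten train/test splits. My instinct is to rank by SHAP, but an annotation only has to miss once to disappear. SHAP could leave me empty-handed at perfectly respectable accuracy, whereas averaged Gini rankings tend to repeat better.

So each training set gets 20 forests, each with its own seed and validation subset. I'll average the normalized Gini scores, sort them downward, draw a line from first to last, and cut where the curve sags farthest beneath it. Then I'll refit on what's left, for five rounds at most, saving every intersection.

Which round do I report? I'll begin at the highest median AUC and work backward if that list is tiny. Easily separated groups let pruning throw away real signal without any penalty in accuracy.

Not every lab sees Gini come out ahead, so I should run SHAP through my exact splits and count how often each annotation is chosen. Picking a round by test AUC also flatters that score, so I'll ask for an independent cohort.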